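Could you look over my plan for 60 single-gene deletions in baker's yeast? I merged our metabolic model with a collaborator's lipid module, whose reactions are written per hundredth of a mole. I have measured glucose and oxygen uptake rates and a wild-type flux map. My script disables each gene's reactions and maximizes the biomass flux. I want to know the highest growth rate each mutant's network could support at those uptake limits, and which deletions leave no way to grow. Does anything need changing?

Your objective is a single flux, biomass, so you can run this flux balance analysis as planned.

The lipid module's convention would matter if you were minimizing a sum over fluxes, such as total flux or distance from the wild type. Multiplying a reaction's coefficients by θ divides its flux by θ, which changes its weight in the sum. Equivalent models can then disagree even about lethality, and distance is better measured in metabolite turnover, each metabolite's total production. In your calculation, rescaling a lipid reaction along with its bounds leaves the same chemical conversions possible, so maximum growth cannot change.

1. Confirm that shared metabolites have matching identifiers across the merged model, and that each reaction's bounds suit the way it is written.
2. Set the medium, using your measured uptake rates as limits.
3. Maximize wild-type biomass flux subject to the bounds and Sv = 0, where S is the stoichiometric matrix and v holds the fluxes. Check that the growth rate is plausible.
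4. For each deletion, apply the gene-reaction rules and fix the disabled reactions at zero. Leave a reaction open if an isoenzyme remains.
5. Maximize biomass again, restoring the original bounds before moving to the next gene.
6. Report each optimum as a fraction of the wild-type value. Flag deletions whose optimum is zero within solver tolerance, or which cannot meet the maintenance requirement.

You do not need the wild-type flux map as a reference, because you are measuring no distance from it. Several flux distributions may reach the same optimum, so avoid interpreting the internal fluxes of any one solution. The maximum itself is unique. A freshly made mutant may grow more slowly, but you asked for the ceiling each network allows, and your script calculates it.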